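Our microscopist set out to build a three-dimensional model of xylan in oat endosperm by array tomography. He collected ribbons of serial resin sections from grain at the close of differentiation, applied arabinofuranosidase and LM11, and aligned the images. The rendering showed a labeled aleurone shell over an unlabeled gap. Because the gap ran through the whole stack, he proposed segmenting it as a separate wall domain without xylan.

Continuity proves little, since every slice shared the same incomplete unmasking. Arabinofuranosidase leaves roughly three or four cell layers there unreactive, while NaOH uncovers their xylan, most likely by deacetylation. Before segmenting, he should treat spare ribbons with 2 M urea for 30 minutes, rinse them and add room-temperature NaOH. Starting from 0.1 M for 30–60 minutes, he should seek the mildest exposure at which labeling stops rising and ribbons remain sound and attached. He can then wash to neutrality, label, compare the gap under identical illumination and rebuild the model from alkali-treated ribbons.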